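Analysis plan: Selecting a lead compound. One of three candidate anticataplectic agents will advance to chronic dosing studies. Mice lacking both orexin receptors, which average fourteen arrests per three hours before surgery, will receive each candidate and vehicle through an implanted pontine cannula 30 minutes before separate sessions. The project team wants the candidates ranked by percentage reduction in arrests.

Ranking will proceed only if vehicle sessions contain enough arrests. Whereas intraperitoneal saline spares them, this delivery procedure can eliminate around 95%, leaving about 0.7 per session. Every candidate would then look excellent against preoperative counts, and their order against vehicle would be mostly noise. Because that figure is provisional, we will first record pilot mice before surgery, after recovery and after vehicle, and simulate the ranking from those counts. If vehicle counts approach zero, selection will wait while we explore whether remote infusion or habituation restores them.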